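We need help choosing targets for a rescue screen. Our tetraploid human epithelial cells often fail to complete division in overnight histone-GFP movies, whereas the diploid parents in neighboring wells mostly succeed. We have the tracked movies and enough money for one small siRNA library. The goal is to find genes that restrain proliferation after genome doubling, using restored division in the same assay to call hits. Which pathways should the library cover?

The natural first move is to order checkpoint siRNAs, but your hits might simply protect cells from the microscope. Tetraploids could tolerate filming worse than diploids, even at equal exposure.

Before buying, seed both reporter lines on duplicate plates. Film one, leave the other incubating, and measure fold increase in cell number over the same period, across several cultures. If tetraploids still lag without filming, design the screen around that remaining gap. If a tight confidence interval excludes a meaningful lag, fix the illumination or chamber and reconsider whether anything needs rescuing.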